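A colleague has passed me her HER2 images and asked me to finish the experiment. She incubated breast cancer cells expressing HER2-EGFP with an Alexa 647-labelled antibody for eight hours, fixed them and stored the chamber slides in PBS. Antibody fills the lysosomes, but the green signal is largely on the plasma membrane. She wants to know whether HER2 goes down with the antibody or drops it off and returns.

The natural first step would be to count antibody-only lysosomes as evidence of return. However, EGFP is mostly dark in acid, and fixed cells sitting in PBS may still conceal it. I need to permeabilize before believing those counts.

I'll repeat the uptake in cells preloaded with fixable dextran (one-hour pulse, six-hour chase), alongside no-antibody and untransfected wells. After 15 minutes in 3.7% paraformaldehyde, half the wells get the decisive treatment, which is 20 minutes at room temperature in neutral PBS containing 0.25 mg/mL saponin. I'll stain those for LAMP-1 but use dextran to select compartments throughout, keeping the comparison fair. Then I'll compare background-corrected EGFP, imaged in neutral buffer without changing settings.

A gain would reveal tag that had been there all along. It wouldn't prove lingering acidity, and the effect is too thinly documented to assume for HER2. Without a gain, I'll record "not detected after saponin" and try lysosomal protease inhibitors and a noncompeting HER2 antibody. I'll also follow total HER2 for 24 hours, remembering that delivery can occur without obvious loss.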